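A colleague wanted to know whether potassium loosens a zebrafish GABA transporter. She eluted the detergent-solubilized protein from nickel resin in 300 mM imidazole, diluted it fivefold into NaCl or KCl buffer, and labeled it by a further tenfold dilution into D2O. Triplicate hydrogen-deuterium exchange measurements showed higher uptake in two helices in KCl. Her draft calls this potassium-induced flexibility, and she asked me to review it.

The attribution is premature. Her protein equilibrated in 60 mM imidazole and was labeled in 6 mM. Those amounts match between samples, but their effects cancel only if both protein states respond alike. Imidazole can raise serotonin transporter exchange in potassium while doing little in sodium. That evidence covers just one protein in detergent, so she needs her own check, and more replicates cannot provide it.

She should dialyze the protein into each buffer, holding detergent and lipids constant, and confirm ligand binding. This also clears any sodium left from the eluate. She should then measure both ions with and without imidazole, restoring 60 mM for equilibration and 6 mM for labeling at matched pH.

For each peptide and time, ΔD is potassium uptake minus sodium uptake. The bias is ΔD with imidazole minus ΔD without it. Only an imidazole-free difference that exceeds replicate error belongs to the ion swap. Meanwhile, her draft should report the increase and the residual concentrations, leaving the cause open.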